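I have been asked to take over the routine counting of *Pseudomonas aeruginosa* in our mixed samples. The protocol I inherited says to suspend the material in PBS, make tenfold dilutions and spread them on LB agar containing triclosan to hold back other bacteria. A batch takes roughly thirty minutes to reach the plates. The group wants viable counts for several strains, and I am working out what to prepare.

I need to choose buffer and agar together. That long in PBS can sharply reduce colony formation on LB-triclosan, even though the cells stay alive and are ordinarily resistant. I cannot scale the counts up afterward, because the shortfall varies by strain and seemingly by how crowded the plate is.

I will keep the PBS and pour triclosan-free Vogel–Bonner minimal agar. My alternative is LB broth for every wash, suspension and dilution, handled cold and fast. Since the evidence comes from one laboratory, I will check PBS-exposed pure cultures against plain LB.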